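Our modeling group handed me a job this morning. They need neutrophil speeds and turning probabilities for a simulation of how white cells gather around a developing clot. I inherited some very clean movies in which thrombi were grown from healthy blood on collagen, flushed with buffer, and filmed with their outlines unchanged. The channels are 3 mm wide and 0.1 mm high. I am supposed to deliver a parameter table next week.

I must first record new movies with whole blood still flowing. After a flush, healthy neutrophils crawl more slowly and stop favoring the upstream direction, even though thrombi remain. Fitting those tracks would build a sluggish, unguided cell into every simulation.

For 100 s⁻¹, Q = γwh²/6 comes to 30 µL/min, so I will load 0.9 mL plus dead volume. I will use hirudinated blood under three hours old, stained directly with DiOC6 and Hoechst, and record from minute ten to minute thirty without touching the pump.

That costs me the fixed outlines, so I will segment the thrombi repeatedly. After removing rolling cells, I can tabulate speed, turning and angle to flow against distance from the current thrombus edge. Before fitting, I want to see upstream bias and cells lying closer to thrombi than equally many random tracks of matching length and speed.

The old movies can serve as a negative control. Evidence on the size of the slowing is thin, so I will measure it in paired channels. I should also tell the modelers that attractant plumes remain a hypothesis.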